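Disabling a process on paper can leave plenty of it in the cell. Colicin N, an antibacterial protein, needs a surface sugar to drain potassium from E. coli. Removing the enzyme that attaches the sugar stops the leak, but removing one that supplies it hardly helps, possibly because enough receptor is still made.

Similarly, a supposedly uncleavable mutant of the secreted protein GDF15 still yields mature-sized product in one intestinal cell line, perhaps through a spare cleavage site. Neither this mutant nor the supply mutant is the blank it appears to be.

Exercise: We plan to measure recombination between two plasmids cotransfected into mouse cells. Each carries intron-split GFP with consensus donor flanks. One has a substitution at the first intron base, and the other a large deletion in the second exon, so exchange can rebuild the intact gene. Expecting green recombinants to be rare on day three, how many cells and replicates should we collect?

Solution: The calculation presumes that a one-base defect gives no output, whereas a partly active component present in bulk can swamp a rare event. The exon deletion, like loss of the attachment enzyme, removes something indispensable. The donor mutant is closer to the supply and cleavage mutants, although its escape probably depends on strong flanks and high copy number. Its fluorescence would be counted as recombination, and more replicates would only make the overestimate more precise.

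With consensus flanks, altering either donor base alone leaves a substantial share of cells green. Two hits are required, in both bases or in one base and a flank. Rebuild the first plasmid with both donor bases changed. Transfect each plasmid separately with a marker, alongside intact reporter and marker-only samples, and confirm that each reads at background. Then calculate cell numbers and replicates from that measured background and its variation.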